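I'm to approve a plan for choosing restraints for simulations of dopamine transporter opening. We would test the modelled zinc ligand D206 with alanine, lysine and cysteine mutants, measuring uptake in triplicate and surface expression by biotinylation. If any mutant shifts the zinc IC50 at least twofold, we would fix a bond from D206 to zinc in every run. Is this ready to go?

I keep returning to "any mutant". That rule treats losing a side chain and gaining a foreign one as equivalent evidence. But a foreign group can reach or grip things that the native one never did, so the rule can pass a bystander.

D206 could well pass that way. Alanine can be silent while lysine raises the IC50 about threefold and cysteine about sevenfold. Nobody has established why, and the zinc-bound cryo-EM structure puts the residue nearly 15 Å from the metal. We would probably be dragging a loop out of place, and each trajectory would show the contact because we had imposed it. Labs disagree about this site, so I should check rather than assume.

I'll send the plan back with a new rule: if alanine is silent, modest lysine or cysteine effects earn no restraint. The contact would remain possible, but doubtful. We'll add D191 mutants, compare full zinc titrations, and measure both aspartates' distances to zinc in the available structures. The first simulations will have no imposed zinc bonds. Since even a stable pose wouldn't prove coordination, I'll approve a restraint only with structural support.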